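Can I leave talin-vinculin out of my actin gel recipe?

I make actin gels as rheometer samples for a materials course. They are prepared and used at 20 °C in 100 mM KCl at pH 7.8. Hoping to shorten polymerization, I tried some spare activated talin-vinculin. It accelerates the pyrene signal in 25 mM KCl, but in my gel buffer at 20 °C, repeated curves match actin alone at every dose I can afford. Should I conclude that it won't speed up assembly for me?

Yes, leave it out. A negative like this causes trouble when someone uses a cool, alkaline assay with added salt to predict behavior inside a mammalian cell. Salt weakens electrostatic interactions, and the assay lacks the cell's warmth and lower pH, which encourage assembly. That question requires matching all three variables to the cell.

Your gels, however, are made and used at 20 °C, pH 7.8 and 100 mM KCl. You measured under exactly the conditions you care about, and the low-salt response shows that the stock is active. A run at body temperature would not change your decision.

Finish with the ordinary comparison. Divide the maximum slope at each dose by the slope for actin alone in gel buffer, and compare the times taken to reach the plateau. If the ratios are near one and the times agree within your repeat-to-repeat scatter, record that the complex gives no useful acceleration in this recipe. Then keep your existing mixture and start it earlier before class.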